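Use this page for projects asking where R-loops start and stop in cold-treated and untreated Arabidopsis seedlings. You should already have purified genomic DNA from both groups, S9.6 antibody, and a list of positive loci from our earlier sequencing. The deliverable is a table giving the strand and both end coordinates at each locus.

1. Reserve DNA for a restriction-digested reference. It confirms loci, but cannot supply boundaries because its edges mostly follow restriction sites.
2. Treat the mapping samples with 5 U of TaKaRa mung bean nuclease in 100 µl at 37 °C overnight. This degrades the displaced strand and severs the junctions with little hybrid loss. Enzyme choice matters most: S1 can move boundaries even in brief digests, and reproduces strand-specific maps less well.
3. Clean up with phenol-chloroform to remove the enzyme, then sonicate to around 250 bp for sequencing.
4. Enrich with S9.6 and build single-stranded DNA libraries to retain strand identity.
5. Place boundaries where read starts accumulate, since sonication ends fall randomly.
6. Check specificity with an RNase H-pretreated aliquot, which should lose its signal.
7. Compare with the reference to verify trimming. Expect matching loci and strands, with far fewer edges within 5 bp of restriction sites.
8. Label coordinates as cell averages. Evidence for near-base accuracy is thin, so test a synthetic junction before claiming it.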